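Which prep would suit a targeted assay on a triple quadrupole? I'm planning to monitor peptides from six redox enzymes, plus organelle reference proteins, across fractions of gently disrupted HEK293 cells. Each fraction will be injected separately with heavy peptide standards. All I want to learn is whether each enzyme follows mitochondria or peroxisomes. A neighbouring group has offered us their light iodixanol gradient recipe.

Try finely stepped differential centrifugation first. In gently lysed osteosarcoma cells, it beats 8–18% iodixanol for this pair, though the gradient still tells them apart and has higher overall resolution. That edge isn't established in HEK293, and labs get different results: mouse liver separates well by pelleting followed by denser iodixanol.

Measure mitochondrial, peroxisomal, lysosomal, endoplasmic reticulum and endosomal markers in every pilot pellet and the supernatant, because the last two compartments can resemble peroxisomes. Keep the scheme if both target profiles are reproducibly distinct from each other and the rest. Otherwise, test pelleting plus a denser gradient.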